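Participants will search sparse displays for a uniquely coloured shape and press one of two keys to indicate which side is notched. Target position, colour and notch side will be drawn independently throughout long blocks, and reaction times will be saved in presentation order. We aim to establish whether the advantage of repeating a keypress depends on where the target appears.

The customary analysis compares consecutive trials only, which can miss transfer to other positions emerging two or more trials later. We will therefore estimate same-position and different-position benefits jointly at lags 1–8.

We will also regress reaction time on H = Σ R_k × λ^(k−1) × g(d_k), controlling for colour and position history. Here R_k is +0.5 for a response match at lag k and −0.5 otherwise, λ is fitted retention, and d_k is target separation. AIC will compare constant, same-position-only and exponentially declining g. Because delayed transfer has limited support, we will report its confidence interval without presuming it exists.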